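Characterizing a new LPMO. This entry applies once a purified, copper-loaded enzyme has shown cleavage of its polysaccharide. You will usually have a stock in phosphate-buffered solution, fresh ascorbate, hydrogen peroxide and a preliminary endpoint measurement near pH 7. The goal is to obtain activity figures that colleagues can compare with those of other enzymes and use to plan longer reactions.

1. Exchange portions into MOPS, phosphate and Bis-Tris at equal pH and temperature. Phosphate makes some LPMOs inactivate sooner with peroxide and slows their reduction around tenfold. Evidence is too limited for family rules.

2. Record entire polysaccharide reactions with 100 µM ascorbate and 50–100 µM H₂O₂, diluting enzyme until the initial slope is resolved. An endpoint alone confuses a slow enzyme with a short-lived one.

3. Add new enzyme wherever a curve flattens with peroxide left. If consumption resumes, inactivation stopped it.

4. Vary ascorbate over 25–800 µM, and substrate separately. Each reduction pays for about twenty cleavages, so inhibition lowers output only when re-reduction falls behind. Suspect this if buffers diverge at low concentrations. Treat high-ascorbate yields cautiously, because copper from damaged enzyme can generate extra peroxide.

5. Where possible, measure reduction by anaerobic stopped-flow fluorescence, since normal turnover can hide inhibition. Plot observed rate constants against ascorbate and take the slope.

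6. List reduction, initial rate and total turnover separately by buffer. They respond differently, so no common correction works.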